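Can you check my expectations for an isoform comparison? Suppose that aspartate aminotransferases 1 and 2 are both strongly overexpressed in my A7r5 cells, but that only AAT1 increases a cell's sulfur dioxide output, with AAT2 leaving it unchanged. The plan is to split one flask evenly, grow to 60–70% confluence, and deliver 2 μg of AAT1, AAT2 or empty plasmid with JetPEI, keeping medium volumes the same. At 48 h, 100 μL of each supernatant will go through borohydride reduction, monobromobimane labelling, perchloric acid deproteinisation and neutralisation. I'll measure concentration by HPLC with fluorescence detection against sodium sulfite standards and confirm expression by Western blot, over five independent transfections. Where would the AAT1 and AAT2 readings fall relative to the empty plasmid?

Because you measure concentration in the medium, the reading depends on cell number as well as output per cell. To hide an AAT1 effect, cell loss would have to offset it, so a doubling of output would need roughly half as many cells. That is unlikely with one evenly split flask, matched DNA and JetPEI, and cultures already approaching confluence. Total protein from your Western lysates will reveal any sizeable imbalance.

Background is the other consideration. Borohydride releases bound sulfite, including any contributed by serum, so the assay reports a total pool that is not all newly made by the cells. With identical medium and volumes, this adds a common baseline that shrinks the fold change without changing the order. Thiols also react with monobromobimane, but HPLC separates their adducts from the sulfite product. A cell-free medium sample will show the size of that baseline.

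On your assumptions, AAT1 should read above the empty plasmid, while AAT2 should be about the same as the empty plasmid, despite strong overexpression of both on the blots. The AAT1 increase will probably be much smaller than its fold increase in protein.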